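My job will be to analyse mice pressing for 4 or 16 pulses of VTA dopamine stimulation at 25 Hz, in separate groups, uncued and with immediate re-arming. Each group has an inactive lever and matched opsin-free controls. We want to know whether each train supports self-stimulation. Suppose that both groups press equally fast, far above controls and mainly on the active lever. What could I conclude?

Equal scores on an easy test may just mean that the scale has run out. It's like immunising with a densely tagged protein, where one B cell population is so dominant that a mutation can't visibly boost it. With immediate re-arming, these trains can converge, probably at the mouse's speed limit. Labs' results vary, so anyone ranking them should check by piloting a lockout near 1 s after offset, and moderate ratios.

That error needs a claim about relative strength, though, and ours is a yes or no for each train against its controls. A ceiling could shrink that gap, but couldn't create it. I'll keep immediate re-arming and, given that result, report that both trains reinforce pressing, without calling them equally strong.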